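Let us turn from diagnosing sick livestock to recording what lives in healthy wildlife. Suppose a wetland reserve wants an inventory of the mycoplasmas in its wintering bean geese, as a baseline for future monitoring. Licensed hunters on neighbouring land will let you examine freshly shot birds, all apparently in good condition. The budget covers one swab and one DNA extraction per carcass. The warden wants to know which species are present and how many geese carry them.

The mycoplasmas of geese are associated chiefly with the cloaca and reproductive tract, and a goose need be neither farmed nor ill to harbour them there. Your swab therefore belongs in the cloaca. Experience with chickens will draw you towards the throat, but that could lose you something like nine tenths of the carriers you would otherwise find. However broad your primers, they cannot amplify DNA you never collected.

First, pass a sterile synthetic swab gently into the vent, about 1–2 cm, and roll it against the wall. You want the lining, and faeces alone will not do.

Second, put it into PCR-compatible preservative, chill it, and get it to −20 °C or colder the same day. These handling details are customary, and are not proven optima.

Third, run a genus-specific 16S rRNA PCR. Faecal material can inhibit the reaction, so include an internal amplification control.

Fourth, put the positives through species-specific PCRs. Start with M. anserisalpingitidis, the likeliest find, and follow with M. anseris, M. anatis and M. cloacale.

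Fifth, sequence the 16S product whenever all four are negative. A sizeable minority may fall into this group, and they may hold an unnamed Mycoplasma that belongs in your inventory.

Sixth, verify a selection of the M. anserisalpingitidis identifications by sequencing part of rpoB.

Then give the warden the number positive divided by the number tested, keeping host species and swab sites separate. Explain that finding DNA demonstrates neither disease nor transmission.

The evidence here is geographically narrow, so trust the ranking of the sites more than any percentage. You can check it, if funds stretch, by sampling both ends of a few carcasses and comparing cloaca-only with throat-only positives. And do not carry this preference over to unrelated birds or to an outbreak of respiratory disease.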